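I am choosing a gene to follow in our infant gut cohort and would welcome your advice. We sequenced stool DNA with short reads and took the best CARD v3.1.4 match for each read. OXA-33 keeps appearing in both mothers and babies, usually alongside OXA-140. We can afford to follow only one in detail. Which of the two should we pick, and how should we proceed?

You probably have just one gene, OXA-4. In that release, both names label shortened copies of it, so choosing single best hits divides its reads.

Align the two references against their whole family and merge them into the full-length allele containing them. Do not default to OXA-1 because it is better known. Then assemble each stool sample, check that the complete gene distinguishes OXA-4, and map reads back to verify the distinguishing bases. Until that succeeds, record "OXA-1 family, likely OXA-4," together with both original labels.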